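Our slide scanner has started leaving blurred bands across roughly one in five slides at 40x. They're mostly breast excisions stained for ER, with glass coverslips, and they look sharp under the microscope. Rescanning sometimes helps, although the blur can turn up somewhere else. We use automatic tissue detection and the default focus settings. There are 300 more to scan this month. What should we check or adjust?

Most likely, autofocus points are landing on fat, pale tissue or coverslip dirt, throwing whole scan stripes out of focus.

Take five failed slides, clean both faces, and check that the mountant is dry and no label or coverslip overhang stops them sitting flat. Rescan with the tissue outline checked and two to three times as many focus points, placed on cellular areas. If that works, save a denser focus profile for the remaining 300. Slightly stronger haematoxylin helps future ER-negative slides, and a three to five plane z-stack can rescue stubborn ones.

Also scan a well-stained, cellular H&E several times. If that shows bands too, remove nearby vibration sources, recalibrate and request a stage and focus service. Check each batch before filing so rescans are easy.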